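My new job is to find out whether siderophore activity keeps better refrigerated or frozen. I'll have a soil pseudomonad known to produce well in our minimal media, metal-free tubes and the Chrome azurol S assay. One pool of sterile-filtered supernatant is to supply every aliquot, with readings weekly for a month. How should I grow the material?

Iron leaching from containers is the obvious worry, but the metal-free tubes cover that.

Choosing just one medium for a comparison bothers me more, since a fixed setting penalises candidates that work best elsewhere. A DNA-based sensor can fall silent at one temperature while still binding its target, probably because the strand's starting shape changes. Likewise, glucose alone or succinate alone can make a good siderophore producer look poor beside other strains.

But that requires producers with different preferences. My tubes will all hold the same cell-free liquid, so the carbon source cannot give either storage group a head start.

I'll grow one batch in our usual succinate medium, filter it, take a starting reading and divide it. Then I'll report each aliquot's activity as a fraction of that starting value.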